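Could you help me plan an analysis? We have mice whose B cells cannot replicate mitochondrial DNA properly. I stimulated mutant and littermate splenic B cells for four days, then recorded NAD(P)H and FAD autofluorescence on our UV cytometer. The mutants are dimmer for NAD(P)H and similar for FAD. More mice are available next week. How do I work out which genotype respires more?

Your mutants will score higher on FAD/(NAD(P)H+FAD), yet they may respire less. Acute inhibition makes NADH accumulate, but chronically defective B cells can miss almost the whole NAD(P)H gain of activation.

1. Run resting and activated cells of both genotypes, gating matched subsets. Look for mutants staying near resting NAD(P)H.
2. Equilibrate for 45–60 minutes with and without glucose, and hold temperature constant.
3. Excite at 355 nm, collecting NAD(P)H at 450/50 and FAD at 560/40. Exclude label spillover, and report both medians with the ratio.
4. Most importantly, record a baseline, add oligomycin (titrate around 10 µM), and read to a plateau. Respiring cells gain NAD(P)H. A high ratio with little response suggests impairment.
5. Follow with about 5 µM FCCP, which should reverse the controls' rise.
6. Give a separate starved aliquot 10 mM glucose. Rising NAD(P)H shows that glucose use persists.

Evidence for this reversal is limited and other labs' results are mixed, so check your ranking against oxygen consumption.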